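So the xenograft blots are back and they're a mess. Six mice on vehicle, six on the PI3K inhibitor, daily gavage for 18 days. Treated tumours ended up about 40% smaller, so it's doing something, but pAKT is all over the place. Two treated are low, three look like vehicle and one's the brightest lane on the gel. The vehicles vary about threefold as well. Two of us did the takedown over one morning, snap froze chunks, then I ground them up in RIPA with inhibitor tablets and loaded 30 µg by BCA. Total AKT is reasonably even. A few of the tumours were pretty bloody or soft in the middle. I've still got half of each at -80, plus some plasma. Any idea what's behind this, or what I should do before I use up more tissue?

My best bet is time since the last dose. With many PI3K inhibitors, pAKT falls for a few hours and then recovers or overshoots through feedback and raised insulin. A morning-long takedown could span that window, or miss it if the last gavage was the day before. Timing won't explain the threefold vehicle spread, though, so sample quality probably contributes too.

- Phosphate loss during collection or lysis is my next suspect. pAKT decays within minutes of excision while total AKT holds steady. Check that your tablets included phosphatase inhibitors, as many only cover proteases.
- Necrosis and blood make chunks unrepresentative, and blood protein inflates the BCA. Your even total AKT suggests this isn't the whole story, but use firm, pale rim next time.
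- Exposure may have varied between mice. Drug levels in the plasma would test that, if you can get LC-MS.

Before thawing anything, plot pAKT over total AKT against time since dose, collection order, operator and tumour appearance. If the two low tumours came down soonest after dosing, that points to timing. If vehicles track with operator or softness, suspect handling or necrosis.

Then rerun the existing lysates on one gel for pAKT Ser473 and Thr308, pPRAS40, pS6 and pERK. If everything is low in the same lanes, the samples are probably poor. Low pAKT and pPRAS40 with preserved pERK suggests real inhibition. Plasma insulin is also worth measuring if your drug hits PI3K alpha.

If handling looks responsible, chip 20 to 30 mg of rim off on dry ice, pulverise it frozen and add cold RIPA with fresh phosphatase inhibitors. Try two vehicles and two treated first.

If it's timing, re-extraction won't help. Run a short study with three or four tumour-bearing mice per group, collected 2 and 24 hours after a staggered dose, alternating with vehicles and freezing within a minute. If timing, handling and exposure don't explain it, some tumours may have adapted despite daily dosing, staying smaller because of earlier inhibition. To check, compare pAKT 2 hours after the first dose with 2 hours after the day 18 dose. Either way, these blots don't undermine the growth result, but they can't yet confirm its mechanism.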